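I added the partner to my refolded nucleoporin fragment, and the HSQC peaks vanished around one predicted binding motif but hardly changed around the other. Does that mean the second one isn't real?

No, it could be real but weaker, outcompeted by the first motif, or poorly positioned after refolding. Vanishing peaks usually reflect intermediate exchange or slow tumbling in the complex, while a sparsely occupied site may barely change. I would try these in order:

1. Plot bound over free peak intensity by residue, corrected for dilution, alongside the shift changes. A small dip across several neighboring residues suggests weak binding. Check that overlap isn't hiding it.
2. Titrate further, since the first site may be soaking up the partner. Try 0.5, 1, 2 and 5 equivalents against about 50 µM fragment, with both proteins dialyzed in the same buffer.
3. Mutate the first motif's key residues and repeat. This removes the competition, though also any anchoring that the second motif needs. If the second region now responds, confirm by mutating that too.
4. Test a short peptide covering the second motif, by NMR or fluorescence anisotropy. Binding there would suggest that the site is masked in your fragment, perhaps through self-association after refolding.
5. Repeat the HSQC with a small batch purified without denaturant or heat. Even an apparently disordered fragment may need local structure to engage both motifs, and refolding may not restore it, although the stronger motif still binds. This is unlikely with a truly flexible linker, as in typical FG repeats.

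If it stays unchanged in all of these, it probably doesn't bind appreciably under these conditions, although it could need a modification such as phosphorylation. Check for cloudiness after each addition, as nucleoporin fragments aggregate readily and that also removes signal.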